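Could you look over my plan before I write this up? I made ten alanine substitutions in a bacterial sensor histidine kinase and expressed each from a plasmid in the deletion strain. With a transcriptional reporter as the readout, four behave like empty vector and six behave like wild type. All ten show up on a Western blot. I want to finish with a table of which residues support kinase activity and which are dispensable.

Treat the six normal-looking mutants as unresolved. A fraction of normal kinase activity can drive the full reporter response, so any of them could be badly impaired. Your blot shows only that the protein is there. You need to measure autophosphorylation directly.

Purify those six first, then the other four, along with wild type and a negative control with alanine at the phosphoaccepting histidine. Incubate equal amounts with [γ-32P]ATP, sampling while wild-type labeling still rises linearly. After SDS-PAGE, measure label by autoradiography and protein by Coomassie staining. Do this at least three times.

Plot background-subtracted label per protein against time, and divide each mutant's slope by the wild-type slope. Choose a cutoff outside the scatter among wild-type preparations; 0.5 is an arbitrary but reasonable start.

A mutant below the cutoff marks an important residue, even if its reporter was normal. Write "unimportant under these conditions" only when both assays are normal. Leave the call open if the confidence interval spans the cutoff. If a reporter-defective mutant labels normally, test its phosphotransfer, phosphatase activity and localization.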